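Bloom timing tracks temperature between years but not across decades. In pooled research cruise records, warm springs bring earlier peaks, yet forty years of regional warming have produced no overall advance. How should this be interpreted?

I wouldn't conclude yet that timing has stayed put. With pooled cruises, my first suspect is sampling, since a drift towards later dates or colder, later-blooming waters can hide an advance, and sparse visits locate peaks poorly.

Start by checking that the water you sampled actually warmed. Shifting positions can cancel or even reverse the regional trend, especially offshore, and adjusting for latitude misses moves east or west. Using one gridded product, fit the same spring temperature model to your sampled cells and months and to the whole region. If only the region warmed, your flat timing says little about the response to warming.

Then multiply the detrended, year-to-year slope by the spring warming at your stations. Five days per degree and 0.6°C predicts only three days. If the confidence interval on your forty-year change includes the prediction, there is no contradiction, just too little warming or power.

If it doesn't, or the temperature trends differ, plot cruise dates and positions by year, then refit using consistently sampled areas, comparable methods and years with observations on both sides of the peak. You can also sample a simulated advancing bloom at your actual cruise dates to see whether you'd recover the shift.

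Should the mismatch survive, the likeliest explanation is that temperature is a proxy. Warm springs are often calm and sunny, favouring early stratification and better light, whereas gradual warming need bring neither. Add wind, irradiance and mixed layer depth, and see whether the temperature effect fades. Alternatively, an opposing trend in turbidity, grazing or species composition could be cancelling a real advance.

Satellite chlorophyll since 1998 or a nearby fixed station would give an independent check. Meanwhile, report the two slopes separately, as applying to the sampled waters, and avoid projecting future timing from the year-to-year one.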